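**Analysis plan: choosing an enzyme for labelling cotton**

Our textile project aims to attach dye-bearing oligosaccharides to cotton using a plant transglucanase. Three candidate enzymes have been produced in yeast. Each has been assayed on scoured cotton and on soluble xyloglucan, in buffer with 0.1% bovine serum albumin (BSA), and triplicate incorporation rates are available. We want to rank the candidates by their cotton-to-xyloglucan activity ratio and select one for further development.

Ranking will wait until we know how each ratio depends on BSA. At 0.1%, cotton activity may be strongly suppressed, probably by adsorption, so the existing ratios could simply favour the least sticky candidate. About 3% may relieve this, but the evidence is narrow and each enzyme needs checking.

**Titration.** We will assay both donors at 0, 0.1, 0.5, 1, 3, 5 and 10% BSA (w/v), always applying 20 µl per 20 mg of cotton. Gains restricted to cotton will indicate a surface effect, while shared gains will suggest stabilisation.

**Retention.** At every level, enzyme will sit on cotton overnight in a humid container without acceptor. After six hours of elution in buffer, we will assay the eluate on xyloglucan. Recovery will equal eluted activity divided by that of enzyme processed identically without cotton. Recovery increasing with BSA will support adsorption.

**Decision rule.** Each ratio will be reported at the lowest BSA level giving near-maximal cotton activity, with that level and the common temperature stated. Ratios still changing with BSA will remain unranked.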